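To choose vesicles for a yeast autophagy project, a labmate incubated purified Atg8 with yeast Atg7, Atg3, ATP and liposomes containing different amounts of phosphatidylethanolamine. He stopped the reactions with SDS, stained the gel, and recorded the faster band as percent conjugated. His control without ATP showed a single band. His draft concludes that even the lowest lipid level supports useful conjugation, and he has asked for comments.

A faster band can contain protein that has been activated without ever reaching a lipid. With LC3B, the soluble AMPylated intermediate made by ATG7 can co-migrate with the conjugate. Yeast Atg8 undergoes the same activation, although overlap on his gel remains to be tested. Leaving out ATP blocks both species, so his conclusion is premature.

He should repeat the reactions with precleared proteins, adding controls without Atg3 and without liposomes. Before adding SDS, he should centrifuge at around 180,000 × g for 30 minutes, promptly remove all supernatant, equalise the fraction volumes, and load equal portions. Using unsaturated, background-corrected bands, **percent conjugated is 100 times the fast pellet band divided by all Atg8 in both fractions**.

Control pellets reveal nonspecific carryover, and a lipid tracer will confirm that each vesicle type sediments. A fast soluble band persisting without Atg3 suggests AMPylation. It cannot serve as a fixed blank, because conjugation may consume it. His original scoring stands if fast soluble material proves negligible throughout the series.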